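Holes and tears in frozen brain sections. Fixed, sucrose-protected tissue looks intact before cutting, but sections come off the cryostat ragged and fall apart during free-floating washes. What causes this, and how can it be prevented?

The likeliest cause is ice crystal damage from slow freezing or incomplete sucrose infiltration, with weak fixation next. To separate the causes, mount a section straight off the blade and examine it before washing.

1. Widespread, sponge-like holes indicate ice damage. Leave brains in 30% sucrose at 4°C until they sink, usually one to two days for a mouse, then allow another day. Blot dry and freeze in powdered dry ice or isopentane at about −45°C. Store sealed at −80°C and avoid thawing.
2. Sections that start intact but disintegrate suggest underfixation. Perfuse with fresh 4% paraformaldehyde and postfix overnight at 4°C.
3. Cracks parallel to the blade suggest a cold or loose block, while scores along the cutting direction indicate a nicked blade or anti-roll plate. Equilibrate for 30 to 60 minutes at about −20°C, tighten the clamps and use a fresh edge.
4. Tears that accumulate with transfers point to handling. Cut at 40 µm, rock gently and use mesh inserts or a soft brush.

Existing ice holes cannot be repaired, but fragile tissue can often be rescued by collecting directly onto charged slides, drying for an hour or two, postfixing for ten minutes and staining on the slide. Run one spare brain through the revised protocol before committing the next batch.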